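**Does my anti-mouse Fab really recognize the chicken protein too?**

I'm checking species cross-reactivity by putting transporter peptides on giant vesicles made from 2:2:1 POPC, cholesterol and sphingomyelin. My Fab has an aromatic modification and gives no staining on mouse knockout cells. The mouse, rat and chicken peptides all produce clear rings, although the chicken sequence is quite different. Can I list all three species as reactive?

**Best answer:** Not yet, because you might get those rings with no peptide at all. Aromatic-modified Fabs can adhere to naked membranes, particularly cholesterol-rich ones, while knockout cells are probably protected by their glycocalyx.

Mimic that layer using DSPE-PEG2000. Increase it from 0 toward 5 mol% in peptide-free vesicles, stopping once your conjugate matches the unmodified Fab's background. Around 3% may suffice, though this isn't widely validated. Then retest each species in that formulation, with alanine-mutant controls, and confirm the remaining positives on cells expressing that species' transporter.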